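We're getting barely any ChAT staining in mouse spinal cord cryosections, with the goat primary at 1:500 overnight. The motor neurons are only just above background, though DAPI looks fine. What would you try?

My first try would be antigen retrieval plus more primary for longer. The widely used goat ChAT antibody usually works best around 1:100 to 1:200, so 1:500 overnight may simply be too little. Use 1:100 for 48 to 72 hours at 4°C in PBS with 0.3% Triton and 5% donkey serum, followed by donkey anti-goat at 1:500 for two hours at room temperature.

Check your blocking solution before you start. Goat serum soaks up an anti-goat secondary and raises background, which could explain the whole problem. Milk and some BSA preparations contain cross-reacting bovine IgG, so leave those out too, along with any secondaries raised in goat.

Overfixation is the next suspect, particularly if the cords spent more than a night in paraformaldehyde. Try 10 mM citrate, pH 6, at 80°C for 20 to 30 minutes, and let it cool before washing. Use charged slides and dry the sections well beforehand so they stay attached. For future animals, perfuse with fresh 4% paraformaldehyde and postfix for two to four hours. If these are fresh-frozen sections, switch to perfused tissue, which preserves this soluble enzyme much better. Good DAPI tells you little about any of this.

To sort it out in one run, take adjacent sections and compare 1:100 with 1:500, each with and without retrieval, plus a no-primary control. Include well-fixed striatum if you have some, since its cholinergic interneurons should be obvious. Bright striatum with weak cord points to tissue preparation. If both fail, try a fresh secondary and then a new vial of primary.

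Image in red or far-red if you can, as green autofluorescence eats into the contrast, especially in older motor neurons. If the signal is specific but still dim, amplify with a biotinylated secondary and fluorescent streptavidin. VAChT is a good fallback for identifying motor neurons, and also shows the C-boutons around them.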